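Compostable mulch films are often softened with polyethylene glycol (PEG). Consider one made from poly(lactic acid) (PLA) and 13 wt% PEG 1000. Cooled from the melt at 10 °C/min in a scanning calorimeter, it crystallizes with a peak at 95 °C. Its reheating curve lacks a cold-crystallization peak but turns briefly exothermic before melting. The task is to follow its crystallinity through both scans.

Assign a crystal form to each scan separately, using α for cooling and α′ for whatever grows on reheating. The familiar rule that α′ forms below 100 °C describes neat PLA, and PEG lowers that boundary. The brief exotherm can arise from up to about ten percentage points of α′ acquired gradually on heating. Reading it as evidence about cooling exaggerates that crystallinity by nearly a third.

Working in specific heat, integrate the excess over the blend's liquid baseline from the melt to T. Divide by the actual PLA mass fraction to obtain H(T). With T in °C, the reference enthalpies in J/g are

Δhα = 45.7 + 0.74T − 0.0011T²

Δhα′ = 20.9 + 0.74T − 0.0011T².

The cooling curve is H/Δhα, and its maximum is Xα. During reheating, add (H − XαΔhα)/Δhα′ to that fixed Xα. Beyond the exotherm, return to H/Δhα.

At this composition the assignment is inferred from calorimetry, so label it an assumption unless diffraction confirms it. Name the calibration as well, since others yield higher values.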